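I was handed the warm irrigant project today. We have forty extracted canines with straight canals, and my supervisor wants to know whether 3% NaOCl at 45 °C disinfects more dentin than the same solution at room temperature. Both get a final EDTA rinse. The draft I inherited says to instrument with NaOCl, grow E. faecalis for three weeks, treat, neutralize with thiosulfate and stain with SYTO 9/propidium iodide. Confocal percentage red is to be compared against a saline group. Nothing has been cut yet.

First I need to know what else could be red. NaOCl degrades collagen, EDTA adds erosion, and the porous dentin probably holds dye. Sterile dentin can therefore glow between tubules near the canal, then along tubule walls, fading outward. If warming increases that damage, I could mistake it for better disinfection. Thiosulfate won't rebuild collagen, and my saline group won't show the background.

So NaOCl comes out of preparation entirely. I'll instrument with saline, sonically activate 17% EDTA and rinse with ultrapure water, piloting the shortest exposure that opens the tubules.

The treatments still contain NaOCl, so I expect percentage red may run high. The evidence is largely qualitative, from one group, with no correction factor, so I must check it here. Besides untreated infected and uninfected controls, I need uninfected canines given each full protocol, imaged at identical settings, depths and root levels.

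At high magnification I'll accept bacterial signal inside tubules and reject haze and rings. My rules must find almost no killing in the uninfected roots. If I can't separate the signals, I'll declare fluorescence confounded and use culture, which is unaffected.

Next I'll outline the dead-bacteria zone on coronal, middle and apical cross-sections and subtract the lumen. Green signal in infected controls gives the colonized area likewise. A single depth could mislead, since sclerosis limits penetration more mesiodistally than buccolingually.

I also expect survivors. I'll divide each section into 16 equal sectors and record the fraction of evaluable ones with green bacteria inside the zone reached.

My models will include treatment, level and sclerosis grade, with a random intercept for tooth, logged areas if skewed, and a beta-binomial for sector counts. Coronal areas can be roughly triple apical ones, so comparisons stay within levels.

I'll report area and survivors together as exploratory measures, since they have had little testing, and only in straight canals with single-species biofilms.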